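Read hastily, a worm lifespan change after rab-3-directed gene silencing proves that the gene acts in neurons. But this supposedly neuronal promoter can become active in the intestine of older adults. I'd have to test the gut before giving neurons the credit.

My Listeria reading runs along similar lines. The PCR profile for serotype 1/2b also turns up in other serotypes that have gained or lost marker genes, and rerunning the reaction just repeats the wrong answer. Neither marker belongs solely to its supposed owner.

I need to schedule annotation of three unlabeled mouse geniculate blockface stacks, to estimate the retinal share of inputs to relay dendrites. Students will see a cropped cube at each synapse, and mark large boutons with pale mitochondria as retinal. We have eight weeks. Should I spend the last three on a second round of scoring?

I'm also letting one rule confer identity, and anything else that fits it will pass every time. A second round would be my repeated PCR. My unsuspected gut would be F2 boutons, the dendritic terminals of interneurons. The students could agree perfectly on an inflated retinal share.

Large and pale doesn't prove retinal, since F2 boutons reach similar volumes and their mitochondria can be pale or doubtful. Not every lab finds this, so I need to check our material. Those three weeks will go to opening each pale or doubtful bouton, small ones included, in the full stack. If it receives synapses as well as making them, or leads back to a dendrite with presynaptic sites, it's F2. With R passing, U unresolved and N boutons altogether, I'll report a putative retinal fraction of R/N to (R+U)/N, alongside the number reclassified.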